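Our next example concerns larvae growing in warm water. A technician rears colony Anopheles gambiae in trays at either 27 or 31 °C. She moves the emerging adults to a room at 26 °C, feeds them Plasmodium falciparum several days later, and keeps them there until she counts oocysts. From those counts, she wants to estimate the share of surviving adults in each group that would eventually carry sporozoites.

Marking down the warm-reared group for heat damage would understate its infectiousness. Such a correction belongs where infected adults are kept above about 28 °C, because many established infections then never reach the glands. Here the heat ended before any parasite arrived, and both groups incubated their infections at 26 °C, where nearly every oocyst carrier becomes gland-positive. She can proceed in the ordinary way, dividing positive midguts by midguts examined in each group and reporting that fraction, with its confidence interval, as her estimate.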